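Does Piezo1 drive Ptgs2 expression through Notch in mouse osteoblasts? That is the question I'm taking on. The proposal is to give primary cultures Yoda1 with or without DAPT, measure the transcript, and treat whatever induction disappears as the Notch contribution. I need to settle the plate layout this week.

The layout assumes that both arms get an equal stimulus. Yet DAPT cuts the calcium response to 0.5 µM Yoda1 when the two are added together to static human cardiac microvascular endothelial cells. The size, around 30%, is thinly supported, and I can't assume that bone cells behave alike.

So I'll add a fura-2 plate with my own osteoblasts, doses and timing, covering each inhibitor and vehicle with and without Yoda1. I'll compare areas under the baseline-subtracted 340/380 ratio. That won't give me a correction factor, since Ptgs2 need not track calcium proportionally.

I'll also include the ADAM10 inhibitor GI254023X. At 5 µM it suppresses Notch1 cleavage in the endothelial cells without detectably changing calcium, and I'll check both properties in mine. Notch1 knockdown, with another calcium check, is worth trying later because these proteases have other substrates.

Unchanged calcium with DAPT would make this confound unlikely. If calcium drops, I'll require a calcium-sparing blocker to reduce Ptgs2 too, and otherwise call the result inconclusive.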